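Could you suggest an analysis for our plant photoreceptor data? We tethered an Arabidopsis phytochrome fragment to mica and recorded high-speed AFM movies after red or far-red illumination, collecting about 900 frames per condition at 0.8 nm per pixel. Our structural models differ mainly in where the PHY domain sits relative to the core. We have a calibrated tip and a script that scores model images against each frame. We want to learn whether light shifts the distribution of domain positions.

I would replace the scoring script with a classifier trained on simulated scans. Your fragment shifts between scan lines, and static templates chase the resulting jagged border at the expense of the PHY domain, even with a calibrated tip and limited tilt.

Cluster molecular dynamics snapshots spanning the transition into states. From thousands of snapshots, make at least a million image pairs with varied tips and poses. Leave one member clean. Build the other line by line, independently offsetting the starting pose each time with Gaussian standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane (limits 1.2 nm, 5° and 10°), then add 0–0.3 nm white noise. Widen this jitter if your movies look rougher.

Using min–max scaling, train a vision transformer to classify and denoise, with loss equal to cross-entropy plus 100 × mean squared error. Classify background-zeroed, centered crops, then orient only the chosen state's central structure against each denoised image.

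This has little experimental validation. Merge states confused in held-out trajectories, and compare your light-dependent shift with independent measurements.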